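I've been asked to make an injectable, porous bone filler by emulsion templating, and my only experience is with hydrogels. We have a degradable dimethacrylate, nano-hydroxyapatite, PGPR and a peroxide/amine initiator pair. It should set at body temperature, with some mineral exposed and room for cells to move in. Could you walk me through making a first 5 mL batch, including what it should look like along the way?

Make two 2.5 mL emulsions, one with peroxide and one with amine, and combine them at injection. Unlike in a hydrogel, the water forms droplets that become your pores.

As a starting recipe, give each half 0.65 g dimethacrylate and 55 mg hydroxyapatite, precoated with myristic acid because bare mineral is too hydrophilic to stabilize the droplets. Dissolve 7 mg peroxide (assuming benzoyl peroxide) in one and 7 mg amine in the other, never combining them neat. Mix each until smooth and cloudy. Set aside 16 mg PGPR per half, diluted with an equal mass of monomer.

Add 1.9 mL of 1% calcium chloride solution to each, about 0.1 mL at a time, shaking until each addition disappears (centrifugal mixing may fail). Add the PGPR just before the last third. Adding it first can destabilize the emulsion, and adding it last can leave pores closed. The best timing varies between systems, so compare all three in small batches.

Expect white cream, then mayonnaise that holds peaks. A drop should stay intact in water. If water pools, slow down, then try less water or doubling the PGPR.

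Dispense through a double-barrel syringe with a static mixer, or fold together for 30 seconds and load one syringe. Cure covered at 37 °C, timing a spare blob and checking its temperature. Expect a chalky white solid within minutes to an hour or so. If it stays soft, double both initiators.

After curing overnight, wash and fracture a piece for SEM, aiming for connected pores around 100 µm. Gentler mixing enlarges pores, while more PGPR opens windows but shrinks pores and can harm cells. Check exposed mineral with alizarin red against a mineral-free control, rinsing out the calcium chloride thoroughly first, and test extract toxicity on unwashed foam before seeding cells.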